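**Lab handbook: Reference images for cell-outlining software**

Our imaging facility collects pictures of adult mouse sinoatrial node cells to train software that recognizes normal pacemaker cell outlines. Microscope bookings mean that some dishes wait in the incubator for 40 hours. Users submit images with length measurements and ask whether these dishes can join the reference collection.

Approving dishes from their best cells would label deteriorated cultures as normal.

1. Culture with 20 µM (S)-nitro-blebbistatin, because it protects length and spindle fraction. Plain blebbistatin, around 6.5 µM, protects length but sacrifices some spindles.
2. Avoid 10 mM butanedione monoxime, because cells shorten and round as though untreated, leaving only a few attractive examples.
3. Measure midline lengths and 100 × elongated cells / all cells in random wide fields, so rounded cells count.
4. Compare supplements and untreated dishes at 0 and 40 hours yourself, because laboratories disagree.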